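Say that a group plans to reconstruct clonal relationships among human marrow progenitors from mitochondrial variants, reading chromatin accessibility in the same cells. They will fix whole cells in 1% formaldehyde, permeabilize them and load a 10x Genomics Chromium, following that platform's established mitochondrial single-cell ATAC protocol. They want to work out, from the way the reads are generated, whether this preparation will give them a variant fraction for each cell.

Mitochondrial DNA lies outside the nucleus, so it shares a barcode with nuclear fragments only if both reach the same droplet. The preparation must therefore keep each cell's contents together while admitting Tn5. This leads to fixation followed by gentle permeabilization.

Now let n unique fragments cover a mitochondrial position in one cell, with k carrying a variant. The estimated variant fraction is k/n. For a true fraction h and independent sampling, the chance of missing the variant is (1 − h)ⁿ. The preparation must therefore also deliver enough mitochondrial fragments on the instrument being used.

That requirement becomes a problem when formaldehyde fixation is carried over to DNBelab C4, where recovery can be poor and cold absolute methanol is the fixative to choose. This group is loading a Chromium, the platform for which the formaldehyde protocol was developed and on which it works.

They should fix, quench, permeabilize, tagment and load as planned. They should then align to a reference with nuclear copies of mitochondrial DNA masked, remove duplicates, calculate k/n and group cells by shared variants.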